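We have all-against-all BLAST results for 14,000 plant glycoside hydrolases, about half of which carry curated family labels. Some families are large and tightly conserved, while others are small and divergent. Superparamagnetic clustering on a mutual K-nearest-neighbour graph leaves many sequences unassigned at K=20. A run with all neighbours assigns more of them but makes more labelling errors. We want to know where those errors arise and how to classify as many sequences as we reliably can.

Start from how edges form. Two sequences are joined only if each ranks the other among its K nearest. Divergent families need a large K to hold together, but that K also gives established clusters new edges, which probably blur their boundaries. Since established members far outnumber newcomers, slight deterioration among them can supply most of the added errors, even when newcomers are mostly correct.

Every sequence clustered in either run is shared, gained or lost, so:

Error change = change among shared + errors among gained − former errors among lost.

Compute each term, because evidence on their usual proportions is thin. If the first dominates, it follows that assignments should be fixed before K grows.

1. Discard pairs with E-values above 0.1 and set d = −1/log10(E).
2. Cluster at K=2 with 20 spin states. Heat from near zero until everything melts, in steps of 0.01 with 200 iterations each, carrying the configuration forward. Link neighbours whose spin correlation exceeds 0.5, and confirm that finer steps change little.
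3. Collect the leaves at any temperature. These are clusters that melt without splitting into two or more subclusters of at least three members.
4. Freeze each leaf and replace it with the member having the smallest summed distance to the others.
5. Repeat on representatives and unassigned sequences at K=6, 20, 64 and all neighbours, scoring representatives by their earliest assignment.

Give each cluster with at least four annotated members the label shared by at least half of them. Count true positives (TP), false positives (FP) and false negatives (FN). At each stage, compare coverage and error, (FP+FN)/(TP+FN), with fixed-K runs, and report sensitivity with and without unclustered sequences as misses. Expect several percent more coverage, and stop when additions become too inaccurate. Freezing also preserves any early mistakes.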